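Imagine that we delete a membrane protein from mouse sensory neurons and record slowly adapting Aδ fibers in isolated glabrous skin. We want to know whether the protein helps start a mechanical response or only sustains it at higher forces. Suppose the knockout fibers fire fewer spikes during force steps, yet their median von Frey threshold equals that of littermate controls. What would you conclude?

You can conclude that firing is reduced. Threshold remains open, because filaments form a staircase, and different values can land on the same stair. That is an argument from measurement, and a direct test against a continuous stimulus is lacking. We do know that a force ramp detects raised thresholds in these fibers.

So increase force smoothly, under feedback, from 0 to 100 mN in ten seconds through a flat 0.8 mm tip. Note where the first spike occurs. Call threshold intact only when the confidence interval for the genotype difference excludes a biologically important change.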